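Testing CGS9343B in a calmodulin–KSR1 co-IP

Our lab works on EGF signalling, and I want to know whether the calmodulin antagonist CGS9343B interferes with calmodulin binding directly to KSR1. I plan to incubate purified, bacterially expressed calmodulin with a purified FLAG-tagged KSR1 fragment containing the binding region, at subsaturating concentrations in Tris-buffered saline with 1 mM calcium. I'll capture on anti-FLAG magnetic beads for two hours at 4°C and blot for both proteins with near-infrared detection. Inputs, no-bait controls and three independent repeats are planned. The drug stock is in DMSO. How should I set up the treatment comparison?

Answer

With only two purified proteins in the tube, the main question is what else could lower the calmodulin band when you add drug. DMSO is the first candidate, since calmodulin grips its targets through hydrophobic surfaces and solvent can shift a weak interaction. That effect cancels if every tube receives the same small amount, so your reference should be vehicle rather than plain buffer.

Could the drug simply disturb the calcium supply? CGS9343B acts on calmodulin itself, and micromolar compound could not meaningfully deplete 1 mM calcium. Tris also avoids the precipitation you might get in phosphate. Your binding buffer is therefore suitable, and it can serve for the washes too. A related worry is that excess protein could outcompete the antagonist and hide real inhibition, but you have already chosen subsaturating concentrations, where a change in available calmodulin should show up in the amount recovered.

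The remaining possibility is an effect on the beads, either poorer FLAG capture or altered calmodulin sticking. There is no particular reason to expect this compound to disrupt the antibody, and blotting for KSR1 would reveal it anyway. Your no-bait controls cover sticking, while near-infrared detection lets you quantify both bands from each sample. None of this calls for another experimental arm.

I would run CGS9343B against matched DMSO, and I am confident that this is the right comparison. Split one calmodulin mixture, add drug to one half and solvent to the other, and leave both for about twenty minutes before adding KSR1. Around 40 micromolar drug with 0.1 to 0.5% DMSO is a reasonable starting point. Treat the no-bait tubes the same way, then capture and wash everything in parallel. For each of your three repeats, run the pair on one blot, subtract the no-bait background, divide calmodulin by recovered KSR1, and express the drug value relative to vehicle. A consistently lower ratio with steady KSR1 recovery would mean the drug interferes with direct binding to this fragment.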